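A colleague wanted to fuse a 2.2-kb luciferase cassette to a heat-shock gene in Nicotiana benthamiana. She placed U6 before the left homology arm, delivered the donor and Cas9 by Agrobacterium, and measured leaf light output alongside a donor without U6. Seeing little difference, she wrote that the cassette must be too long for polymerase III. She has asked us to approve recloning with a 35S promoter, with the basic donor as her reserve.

I would move U6 before replacing it. Her result applies to a forward-reading promoter at the left end, and the same promoter reading backward from the right end can improve knock-in severalfold. Length does not rule it out, because the intended job is to open the donor duplex, which may not need a complete transcript. Her reserve plan is risky too, since a promoterless donor may produce no stable lines.

She should keep both existing designs and add one with U6 beyond the right arm, antisense to the cassette. Guide sites must bracket each whole module, promoter included. With nuclease and guides held constant, she should read an in-frame, intron-containing luciferase two days after infiltration and express each donor's activity as a ratio to the promoterless one. At least three independent experiments should decide which goes into tissue culture.

The preference for the right end has narrow support and could differ at her gene. Any gain might reflect position or direction, and crediting transcription would require an inactive-promoter control. For now, her record should read, "Left-end, forward U6 gave no gain."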